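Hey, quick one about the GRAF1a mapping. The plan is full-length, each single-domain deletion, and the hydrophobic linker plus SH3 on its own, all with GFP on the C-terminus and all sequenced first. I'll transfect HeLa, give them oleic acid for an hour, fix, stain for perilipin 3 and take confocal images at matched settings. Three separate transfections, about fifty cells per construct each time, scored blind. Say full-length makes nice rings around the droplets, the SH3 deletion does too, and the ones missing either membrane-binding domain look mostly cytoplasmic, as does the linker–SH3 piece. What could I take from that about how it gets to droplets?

The obvious reading is that GRAF1a needs both membrane-binding domains, BAR and PH, to accumulate on droplets, that the SH3 is dispensable, and that the hydrophobic linker plus SH3 isn't enough on its own.

What could undo that is cleavage of the fusions, since released GFP would look diffuse wherever the rest of the protein went, and sequencing wouldn't reveal it. But it would have to remove most of the tag from precisely those three constructs while sparing the two that form rings. They all share their C-terminal region and GFP junction with full-length, whose rings show that plenty of the tag stays attached in these cells. A deletion can make a protein less stable, but partial clipping would just give you rings over a brighter background, because intact protein concentrated on a droplet stands out well by confocal. Substantial free GFP would also fill the nucleus, whereas you're describing mostly cytoplasmic signal. Nothing here points to that kind of selective, near-complete cleavage.

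So I'd stay with the straightforward reading. In oleate-fed HeLa cells, efficient targeting to perilipin 3-positive droplets requires both BAR and PH, and neither can cover for the loss of the other. SH3-mediated interactions aren't needed, and the linker–SH3 piece isn't an autonomous targeting signal, although the linker may still contribute within the whole protein. That fits a model in which BAR and PH work together to hold GRAF1a at the droplet surface.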